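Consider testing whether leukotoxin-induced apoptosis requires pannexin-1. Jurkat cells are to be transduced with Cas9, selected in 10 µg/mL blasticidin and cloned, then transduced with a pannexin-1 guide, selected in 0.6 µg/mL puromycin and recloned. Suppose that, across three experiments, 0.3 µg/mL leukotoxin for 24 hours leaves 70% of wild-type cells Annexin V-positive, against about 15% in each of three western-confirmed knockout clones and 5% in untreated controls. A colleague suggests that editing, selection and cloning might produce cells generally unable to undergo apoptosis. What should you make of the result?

Start with the size of the effect your colleague has to explain. Subtracting background, the toxin adds 65 percentage points of Annexin V positivity in wild-type cells and about 10 in the knockouts, a reduction of roughly 85%. That would take a severe death defect in all three clones.

Could the procedure plausibly enrich for one? Blasticidin and puromycin select for enzymes that inactivate the drugs. A cell that merely cannot undergo apoptosis still has its translation blocked and will not form a colony. As rough figures, transduced cells might make up 10% or more of the culture, whereas profoundly apoptosis-defective variants are probably well below 1%. Transduced cells, doubling about daily, would swamp any arrested survivors. Cas9 cutting could favour cells with a weak p53 response, but Jurkat cells are already p53-defective and still die readily. Even if one clone in ten were resistant by chance, three independent picks would all be resistant only about once in a thousand times.

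The limit to that calculation is that your clones share one Cas9 founder and one guide. An unusual founder, for example one with little of the LFA-1 that leukotoxin binds, would pass its resistance to all three. Jurkat clones do vary, but this would require picking a founder that had lost most of its sensitivity, or a guide that disabled the same essential off-target gene each time. Both are less likely than an effect of the protein you have confirmed is missing, whose ATP-release function offers a plausible link to toxin-triggered death.

I would read the result as good evidence that pannexin-1 is needed for most of the apoptosis at this dose and time, with a small independent remainder. General inability to undergo apoptosis is unlikely. To close the point, treat the knockouts with staurosporine and, if your wild type was the original line, challenge the Cas9 founder with leukotoxin. I expect both to die normally.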